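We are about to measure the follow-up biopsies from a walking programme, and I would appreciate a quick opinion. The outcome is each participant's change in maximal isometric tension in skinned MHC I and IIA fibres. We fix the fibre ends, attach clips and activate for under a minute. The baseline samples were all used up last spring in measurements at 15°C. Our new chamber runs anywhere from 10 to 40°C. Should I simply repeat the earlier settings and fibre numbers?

Yes, repeat them. Cool testing is a poor choice when you need body-temperature behaviour and avoid 37°C only for fear of losing fast fibres. Both types usually tolerate about three minutes there, given glutaraldehyde-fixed ends, an initial 15°C contraction and minimal length changes. Your temperature, however, is set by your baseline. Warming raises tension and would be confounded with the effect of walking. Verify that the new chamber holds 15°C, match the solutions, sarcomere length and rejection rules, and keep last spring's allowance for losses.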